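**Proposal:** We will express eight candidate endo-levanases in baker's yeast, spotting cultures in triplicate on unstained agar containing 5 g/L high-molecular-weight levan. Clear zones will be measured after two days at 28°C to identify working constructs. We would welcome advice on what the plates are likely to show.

**Review:** Your criterion is a later consequence of activity, and anything that stops short of it will score as inactive. Immunologists meet this when selecting T cells by proliferation: some kill tumour cells without measurably multiplying.

Here, cleavage may likewise occur without clearing, which probably needs longer fragments digested too. You could undercount working constructs.

Indeed, endo-levanase can increase the cloudiness of levan agar. Expressing E. coli can form a wide turbid halo, while concentrated purified enzyme produces a clear centre ringed by turbidity. I suspect cloudy zones with yeast too, but host and incubation differ. Run a pilot, treating either change as a candidate positive, and examine melted plugs by thin-layer chromatography. Set your scoring rule by which zones contain oligosaccharide ladders absent from distant and empty-vector agar.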